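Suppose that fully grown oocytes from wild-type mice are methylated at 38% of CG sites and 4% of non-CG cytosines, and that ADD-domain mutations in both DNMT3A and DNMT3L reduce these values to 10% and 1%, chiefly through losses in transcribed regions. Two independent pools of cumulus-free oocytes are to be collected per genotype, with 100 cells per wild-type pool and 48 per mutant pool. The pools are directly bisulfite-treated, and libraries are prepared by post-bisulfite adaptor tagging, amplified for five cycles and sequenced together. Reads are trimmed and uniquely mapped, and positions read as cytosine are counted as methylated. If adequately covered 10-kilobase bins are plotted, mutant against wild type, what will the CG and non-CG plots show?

Besides genotype, your pools differ in input, so I would first ask whether bisulfite conversion could differ too. Unconverted cytosines count as methylated, and even an equal background does not cancel in a ratio. At a rough failure rate of 0.5%, true non-CG values of 4% and 1% would read about 4.5% and 1.5%, turning a fourfold loss into a threefold one. Erasing the difference would take three extra percentage points of failure in both mutant pools. That is unlikely, since bisulfite is in vast excess for either 48 or 100 oocytes. An unmethylated lambda spike would give you each library's floor.

The smaller mutant pools will also yield fewer independent molecules, and stray cumulus DNA would weigh about twice as much in them. However, one diploid cell among 48 oocytes, each with four genome copies, supplies only about 1% of the DNA and adds less than one point of CG methylation. Lower input should mainly cost you usable bins and add scatter.

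The other assumption to watch is that a global loss means a loss in every bin. The ADD domains read unmethylated H3K4 and help regulate and position the enzyme, so a catalytically competent mutant complex could still concentrate at some sites. Local gains would be easiest to see in non-CG methylation, which is far from saturation, but a 1% mean limits how widespread they could be.

With mutant on the vertical axis, both plots should show most methylated bins well below the diagonal. For CG, the heavily methylated, transcribed bins will fall to roughly a quarter of their wild-type level on average, while unmethylated bins stay near the origin. Non-CG will show losses in largely the same regions, on a much smaller scale and closer to the conversion floor. If a minority of bins sit clearly above the diagonal in both mutant pools, treat them as candidate mistargeting, since a uniform conversion background would not produce them.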